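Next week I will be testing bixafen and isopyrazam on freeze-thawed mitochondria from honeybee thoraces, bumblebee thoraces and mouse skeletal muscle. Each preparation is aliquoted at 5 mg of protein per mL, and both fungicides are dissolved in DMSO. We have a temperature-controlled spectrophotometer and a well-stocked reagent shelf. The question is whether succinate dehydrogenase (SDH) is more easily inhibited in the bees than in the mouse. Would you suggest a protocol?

Keep added quinone out of the cuvette, and read SDH as succinate:cytochrome c reductase running on the membrane's own pool. Both fungicides act at the quinone site. The decylubiquinone used in the familiar dye assay competes there, making them seem weaker, and the distortion need not be equal in bees and mice.

Begin by measuring uninhibited SDH activity and adjusting the three preparations to match. Identical protein concentrations can hide quite different activities, which would alter your IC50s.

Make the medium from 25 mM phosphate (pH 7.4), 0.1 mM EDTA, 0.5 mM cyanide and 3 µM rotenone. Antimycin must be absent. Preincubate the mitochondria with 10 mM succinate, followed by fungicide. Species can differ more than a hundredfold, so go from nanomolar to a few hundred micromolar, solubility allowing. DMSO slows respiratory enzymes, so every cuvette gets the same amount.

Trigger the reaction with 50 µM oxidized cytochrome c and monitor 550 nm. Correct for the rate left in 15 mM malonate, then fit v/v0 = 1/(1 + ([I]/IC50)^h). Here v0 is the DMSO-only rate and h is the steepness.

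Now rerun all six curves using 20 mM glycerol-3-phosphate as the substrate. Its electrons avoid SDH but still cross endogenous quinone and complex III. An IC50 far above the succinate value, commonly over tenfold, places the effect at SDH.

Wherever this control is inhibited, test its dehydrogenase separately, and also test antimycin-sensitive decylubiquinol:cytochrome c reductase, whose added quinol makes its IC50 approximate. If either control IC50 comes close to the succinate figure, state that both complexes may contribute. Watch bixafen in honeybees especially.

Finally, since the magnitude of competition at SDH is uncertain, supplement partly inhibited and vehicle reactions with 80 µM decylubiquinone. Expect percent inhibition to decline.

Your values will describe this coupled pathway, and cannot stand for toxicity to living bees. Switch to a defined quinone titration if you need Ki or find complex III more sensitive.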